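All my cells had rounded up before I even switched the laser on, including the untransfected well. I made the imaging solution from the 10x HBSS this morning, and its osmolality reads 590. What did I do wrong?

You most likely made 2x HBSS, by diluting 1 in 5 or using saline or buffer instead of water. It should read about 280 to 300 mOsm/kg, and 590 is enough to shrink and round cells without any light.

Remake it with 10 mL of stock per 100 mL final volume in water, including 10 to 20 mM HEPES, and adjust to pH 7.4. Measure before and after any supplements. If it only jumps afterwards, check those, especially glucose, since the 10% in STORM recipes adds over 500 mOsm/kg.

Also check that your stock contains calcium and magnesium, because cells round up without them. If not, add about 1.3 mM and 0.9 mM respectively.

Return today's cells to growth medium, where they may recover, but use fresh wells for data.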